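Cells brightly labelled with soluble eGFP can be laser-captured for RNA sequencing without aldehyde fixation. When unfixed tissue is perfused with sucrose and soaked in it overnight before freezing, single cells remain identifiable by native fluorescence after ethanol and xylene dehydration. Despite the soak, the sections give an RNA integrity number (RIN) above 8. This works for cortical microglia in CX3CR1-eGFP mice.

Remember this whenever you plan to fix tissue just to keep a reporter visible, but need its RNA afterwards. Fixation generally costs RNA yield and quality, while plain fresh-frozen tissue tends to fluoresce weakly. Sucrose possibly retains signal that plain freezing would lose, although a bright reporter and direct transfer into ethanol could instead explain much of the visibility. The following preparation is a workable compromise, though not known to beat the alternatives.

Using RNase-free solutions and no fixative, perfuse the mouse with 20 ml of phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS. Immerse the brain overnight in 30% sucrose in PBS, preferably refrigerated. Freeze it in isopentane at −40 °C and store it at −80 °C for one day to six months.

Cut 8-µm sections at −25 °C and keep the slides at −80 °C for up to two days. Move them straight from the freezer into 70% ethanol for one minute. Continue through 95%, 100% and 100% ethanol for one minute each, then xylene twice for five minutes each. Dry under vacuum for at least one hour, and capture within three hours of removal, under controlled humidity. Pick bright cells, clear stray tissue from the cap, and lyse at the end of each session. About 400 pooled cells suffice for ultra-low-input sequencing.

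Other reporter lines, dimmer cells and other tissues need their own pilot, and you cannot assume the same result from material already frozen without sucrose. Before committing a cohort, take one sucrose-treated specimen through complete dehydration and drying, then count identifiable cells at 20× and measure RIN from the sections. Use this preparation if it gives clear cells and a RIN of about 8 or more, and consider light fixation only if you cannot see the cells.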